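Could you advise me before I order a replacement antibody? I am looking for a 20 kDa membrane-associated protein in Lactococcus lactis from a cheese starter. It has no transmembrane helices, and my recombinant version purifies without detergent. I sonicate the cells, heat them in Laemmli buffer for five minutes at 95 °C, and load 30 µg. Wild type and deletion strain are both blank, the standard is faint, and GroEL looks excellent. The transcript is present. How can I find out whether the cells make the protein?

Blots like yours arise when the antibody is weak, the protein is scarce, or boiling has removed the signal. The last can happen even to compact membrane-associated proteins that need no detergent. GroEL may simply tolerate heat, and a boiled standard cannot separate heat loss from poor binding. Hold the order until you have tried unheated samples.

Sonicate fresh cells of both strains thoroughly on ice with protease inhibitors. Add reducing Laemmli buffer and divide each lysate between two tubes. One stays on the bench for 10–15 minutes while the other gets your usual heating. Do likewise with the standard, then run equal amounts together straight away.

Trust a band only if the deletion strain lacks it, as mobility can shift without heating. If it appears only unheated, your earlier blot was a false negative and you should drop the boiling. This behavior is sparsely documented, so I cannot promise it applies here.

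Should everything stay blank, try an unboiled membrane fraction and titrate standard into unboiled lysate. That gives you a detection limit and a fair basis for judging the antibody.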